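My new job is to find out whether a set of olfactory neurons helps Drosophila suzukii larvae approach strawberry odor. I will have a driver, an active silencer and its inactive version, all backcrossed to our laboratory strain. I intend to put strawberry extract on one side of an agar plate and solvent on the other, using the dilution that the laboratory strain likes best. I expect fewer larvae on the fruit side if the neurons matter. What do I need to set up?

I first need to know that my controls like this dilution too. In Drosophila melanogaster larvae, UAS-TNT controls backcrossed to w1118 can show reduced attraction to 1% propionic acid, although it attracts w1118 maximally. The active silencer strain might impair attraction without a driver, which a comparison with the inactive version would miss. Leftover background or batch variation could also be responsible. My species and odor are different, so I take this as a reason to check.

1. I will prepare four genotypes on one background: driver with active silencer, driver with inactive silencer, active silencer alone and inactive silencer alone.

2. I will allow about 20 plates per genotype, each with 50 foraging third instars. The melanogaster timing is five minutes at 90–100 hours after egg laying, or ten minutes for early third instars, so I will match my larvae by stage. Each plate gets a score of (O − S)/(O + S), where O and S are the odor and solvent zone counts.

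3. I will run the laboratory strain beside all three controls and keep my dilution if they match. If any control is weak, more concentrated extract is my best bet, and I will take the lowest dose that clearly attracts all three.

4. With the dose fixed, I will test all four genotypes together and use ANOVA with post-hoc tests.

5. I will confirm that another driver with the active silencer leaves attraction intact, and verify the result with a receptor mutant if I can get one.

My claim will cover only the dose tested, since another might engage different pathways. I will say that these neurons contribute only if the silenced larvae score significantly below both the active silencer alone and the driver with inactive silencer.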